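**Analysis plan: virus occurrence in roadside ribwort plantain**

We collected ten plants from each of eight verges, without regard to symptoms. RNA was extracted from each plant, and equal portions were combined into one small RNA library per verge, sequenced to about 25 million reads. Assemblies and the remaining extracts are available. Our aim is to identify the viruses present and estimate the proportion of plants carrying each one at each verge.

Infections will be counted by RT-PCR of individual plants, and no verge will be excluded because its library looks negative. Read yield depends on host silencing as well as virus abundance, so even a wholly infected pool may yield no viral contigs. We will therefore derive no detection limit from strongly positive libraries.

Candidates will come from all assemblies and from local records, using a database that includes recently described regional viruses. We will map each library to each candidate, recording contigs, coverage and reads per million.

All eight pools will then undergo RT-PCR for every candidate, with primers checked against our assemblies and with positive and negative controls. Products will be sequenced and surprising positives re-extracted. Every member of an RT-PCR-positive pool will be tested. Prevalence will be positives divided by plants tested, with an exact 95% binomial interval.

Evidence on sequencing's miss rate is limited, so we will tabulate disagreement between the assays. Any sequencing negative left untested will read "not detected by small RNA sequencing; number infected undetermined."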